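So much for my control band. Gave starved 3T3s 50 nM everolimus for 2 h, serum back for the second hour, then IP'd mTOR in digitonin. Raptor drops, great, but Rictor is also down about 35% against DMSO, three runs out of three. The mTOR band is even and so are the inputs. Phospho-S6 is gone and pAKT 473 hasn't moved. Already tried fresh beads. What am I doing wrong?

Probably nothing. Two hours of everolimus can lower Rictor as well as Raptor in an mTOR IP under these conditions, so Rictor isn't a safe unchanged control. Flat pAKT fits, since the IP measures what survives extraction, while S473 reflects kinase activity, phosphatases and relief of S6K feedback.

The mechanism is unsettled. I'd consider three explanations, in this order:

- FKBP12-everolimus is trapping free mTOR or loosening the complex in cells, so less Rictor survives the IP. Serum itself raises Rictor recovery, so add a starved sample to tell a blocked rise from a loss. You can try 10 to 20 nM, added 15 min before a 30 min serum pulse, though that may miss the rise.
- The loss happens after lysis, as carried-over drug keeps acting. Rinse twice in cold PBS, keep the IP to 90 min, and try 0.3% CHAPS with 120 mM NaCl.
- Your antibody recovers a different mix of mTOR pools after treatment. A reciprocal Rictor IP showing no loss of mTOR would point to this, in which case change antibody.

The quickest test is one run with DMSO, your usual treatment, and drug added only at lysis, each with and without crosslinking. Use 1 mM fresh DSP in PBS on intact cells for 30 min, quench with 20 to 50 mM Tris, and elute in reducing sample buffer. If drug at lysis reproduces the drop, it can happen in the tube. If DSP rescues Rictor, the complex was present but fragile. If only the treated cells lose Rictor, even with DSP, you probably have less complex in the cells.

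Blot Sin1 too, since it should follow Rictor, and load 100%, 50% and 25% of the DMSO IP to check that your 35% is in the linear range.

If the drop persists, report it as reduced Rictor co-precipitation with preserved AKT phosphorylation, and use recovered mTOR and an IgG IP as your controls. Sapanisertib, at the lowest dose that suppresses pS6 and pAKT, tests whether kinase inhibition alone explains it. It doesn't recruit FKBP12, so I'd expect Rictor to hold. Should you need mTORC1 off with mTORC2 intact, try an hour of amino acid withdrawal, restimulating with dialysed serum.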